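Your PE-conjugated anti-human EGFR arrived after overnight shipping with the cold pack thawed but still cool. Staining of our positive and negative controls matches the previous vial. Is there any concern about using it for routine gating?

No, it should be fine for routine gating. PE conjugates tolerate overnight shipping at cool temperatures, and your controls matching the previous vial is good evidence that this one is working properly. Use it at your usual dilution and store it at 2 to 8 °C, protected from light. Don't freeze it, since freezing damages PE.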